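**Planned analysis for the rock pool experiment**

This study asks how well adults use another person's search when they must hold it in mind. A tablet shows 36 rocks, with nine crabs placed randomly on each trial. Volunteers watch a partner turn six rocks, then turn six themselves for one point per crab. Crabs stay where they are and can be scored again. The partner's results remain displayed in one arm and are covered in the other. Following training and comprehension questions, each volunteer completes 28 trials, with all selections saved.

Each volunteer's strategy will be identified before any difference is called a memory cost. Covering the results can cause a minority, even among those who answer the questions correctly, to select precisely the partner's rocks, bare ones too. Arm averages cannot distinguish this accurate reproduction from forgetting and guessing. Evidence on its frequency is limited, so we will estimate that ourselves.

**Schedule and scoring.** Each arm will see four trials at every level of partner success, from zero to six crabs. We will score M, the revealed crabs passed over, and F, the bare rocks turned again. A scatterplot of individual rates will show whether a subgroup stands apart.

**Main classification.** A copier selects the partner's entire set on half or more of the trials with at least one bare rock. An avoider selects none of that set on half or more of the trials with at least one crab. We will compare the proportions between arms, check the threshold against a histogram, and also try one third and two thirds.

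**Supporting checks.** Exact matches will be set against the probability for a person who retains only the h revealed crabs and otherwise guesses, 1/C(36−h, 6−h), with C denoting combinations. Four crabs gives 1/496. Errors will also be graphed by partner success. Wholesale copying is worst after fruitless searches and faultless after perfect ones, so omissions after perfect searches suggest forgetting.

**Cost.** An unturned rock pays with probability p = (9−h)/30, making the expected loss per trial (1−p)M + pF. The overall arm difference will come first, followed by results with copiers separated out. If removing them erases most of it, we will describe the loss as concentrated in that subgroup. We will not treat the remainder as a pure memory effect, since covering influences who is removed.

**Debriefing.** Volunteers will state their goal, identify the partner's rocks and, separately, recall what lay under each. This will help distinguish effort saving, a presumed recall test and memory for places without their outcomes.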